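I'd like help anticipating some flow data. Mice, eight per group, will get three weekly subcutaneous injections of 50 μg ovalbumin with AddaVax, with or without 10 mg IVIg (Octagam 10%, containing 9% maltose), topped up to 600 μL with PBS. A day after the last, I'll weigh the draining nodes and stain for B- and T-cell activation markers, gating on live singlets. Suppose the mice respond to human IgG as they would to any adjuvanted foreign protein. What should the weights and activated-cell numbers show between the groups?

What stands out is the amount of foreign protein. Ten milligrams of human IgG is 200 times the mass of the ovalbumin, and it goes in with the same adjuvant. On your assumption, the IVIg mice are being primed and boosted twice against a large additional antigen, which recruits its own B- and T-cell clones. By the last injection, they should also have antibodies to human IgG, forming immune complexes that add to the local response.

The other difference between groups is maltose. The IVIg dose is 100 μL of product, so it brings 9 mg of sugar, or 1.5% in the final injection. To affect the nodes, that would have to cause appreciable irritation or immune stimulation. But the product is roughly isotonic and diluted sixfold, and maltose is a small, readily cleared sugar with no meaningful adjuvant activity. It won't change the prediction, and injection volume is already matched.

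Expect heavier draining nodes in the IVIg group, with more total cells and higher absolute numbers of activated B cells and CD4 T cells. That should include more CD69- or CD86-positive B cells, more CD69-positive and CD44-high CD4 cells, and, if you stain for them, more germinal-centre B cells and follicular helper cells. Any CD8 change will probably be smaller. Your sampling point, about day 15, captures both early activation from the last dose and germinal centres established by the earlier ones.

Percentages may move less than counts because the whole node expands, so report cells per node alongside the weights. The size of the increase can't be calculated from the dose ratio, and it will be far below 200-fold. The direction should be clear, though: both readouts should be higher with IVIg, reflecting the added response to human IgG.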